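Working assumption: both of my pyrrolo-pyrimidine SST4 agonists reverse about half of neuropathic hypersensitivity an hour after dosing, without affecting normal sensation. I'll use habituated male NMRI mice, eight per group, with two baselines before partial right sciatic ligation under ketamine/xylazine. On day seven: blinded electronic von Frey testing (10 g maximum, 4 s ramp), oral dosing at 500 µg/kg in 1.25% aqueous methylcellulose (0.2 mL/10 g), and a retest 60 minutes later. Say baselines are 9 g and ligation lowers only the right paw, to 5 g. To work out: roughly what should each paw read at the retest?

Ligation lowers the right paw's threshold from 9 g to 5 g, so the hypersensitivity amounts to 4 g. Reversing half restores 2 g. The left paw has no deficit, and the working assumption leaves normal sensation unchanged.

One possible disturbance is the dosing itself, since restraint and gavage can cause stress-induced analgesia, and 20 mL/kg is a generous volume. To change the reading materially, this would have to shift thresholds by roughly 1 g a full hour later. Analgesia from brief handling generally fades well before then, the mice are habituated, and methylcellulose is essentially unabsorbed and has no expected analgesic action. Any residual shift should be small beside 2 g, and an ordinary vehicle group would show it.

The 10 g maximum leaves little room to detect a rise in the left paw, which limits how strongly an unchanged reading could prove normal sensation. It does not alter this prediction, because both expected values lie within range.

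At the retest, the right paw should therefore read about 7 g and the left about 9 g, with either compound. For the right paw, that is a change from roughly 44% below baseline to roughly 22% below it.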